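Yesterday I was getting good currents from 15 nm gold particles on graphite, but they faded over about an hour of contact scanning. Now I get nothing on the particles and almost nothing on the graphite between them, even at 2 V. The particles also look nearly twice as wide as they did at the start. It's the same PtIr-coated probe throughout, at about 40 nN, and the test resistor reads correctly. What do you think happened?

You have most likely worn the PtIr coating off the tip apex. An hour of contact scanning at 40 nN is enough to do that, and a blunt tip with exposed silicon explains both the wider particles and the lost current. The near absence of current on graphite puts the fault at the contact, while the test resistor shows that the electronics are fine.

The other real possibility is that the tip has picked up insulating material, such as ligands or ligand-coated particles. That also broadens features, often with doubled or lopsided shapes, and the current may return abruptly. A gradual fade favours wear, though you could have both.

The quickest check is a fresh probe on clean graphite at about 5 to 10 nN and 10 to 50 mV. If it conducts and particles in an unscanned area are back to their original width, the old tip was responsible. If a fresh probe also fails, check the sample's connection and the probe clip with a multimeter, since the resistor test may bypass them. You can try cleaning the old tip with a few force curves on fresh graphite, but a worn coating won't recover, and I wouldn't trust it for data.

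For the next run, find the particles in tapping mode and take point sweeps at about 2 to 10 nN, or use a force-mapping current mode if you have one. Both avoid most of the shear that strips the coating and pushes gold around on graphite. If you must scan in contact, use a lever of about 0.2 N/m at a few nanonewtons. Keep the bias low and add a series resistor of around 1 to 10 MΩ, since high currents can also destroy the apex. Solid platinum probes last longer, and conductive diamond suits heavier scanning at some cost in resolution and contact resistance.

Recheck graphite every few particles, and treat yesterday's later currents and widths as unreliable.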